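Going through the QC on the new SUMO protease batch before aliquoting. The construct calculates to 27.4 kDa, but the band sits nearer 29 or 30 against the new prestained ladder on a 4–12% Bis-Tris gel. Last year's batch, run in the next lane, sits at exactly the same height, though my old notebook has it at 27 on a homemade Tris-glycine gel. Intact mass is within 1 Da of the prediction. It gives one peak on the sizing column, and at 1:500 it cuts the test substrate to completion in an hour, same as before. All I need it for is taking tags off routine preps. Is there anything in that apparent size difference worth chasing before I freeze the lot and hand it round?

No, there's nothing worth chasing, so go ahead and freeze it. The intact mass confirms the right protein, it runs level with last year's batch, and both the sizing profile and activity are as they should be.

The apparent shift comes from changing the gel system and ladder. Prestained markers are only approximate, and their migration differs between Bis-Tris and Tris-glycine gels, so a 2 to 3 kDa discrepancy is ordinary.

Use the storage buffer that worked last year, snap-freeze small aliquots and keep them at −80 °C. Put "27.4 kDa, runs at 29 to 30 on Bis-Tris" on the note you hand round, along with the 1:500 working ratio, so nobody mistakes the protease band for their own protein.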